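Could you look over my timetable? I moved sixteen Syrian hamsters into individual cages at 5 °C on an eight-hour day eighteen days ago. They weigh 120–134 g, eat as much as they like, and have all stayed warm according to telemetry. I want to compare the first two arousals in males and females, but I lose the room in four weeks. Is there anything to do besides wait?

Onset in Syrian hamsters depends strongly on food supply, so yours could stay warm for another two months. Finish three weeks of acclimation, which appears important for repeated arousals, and keep weights within 115–135 g. With explicit approval for restriction in the cold, clear the hoards and feed 10 g on day 21, 5 g on day 22, then 3 g daily, leaving water available. Expect torpor around day 31 in both sexes, although that timing comes from one laboratory. Failed arousal can be fatal, so check breathing daily and set limits for rewarming and refeeding.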